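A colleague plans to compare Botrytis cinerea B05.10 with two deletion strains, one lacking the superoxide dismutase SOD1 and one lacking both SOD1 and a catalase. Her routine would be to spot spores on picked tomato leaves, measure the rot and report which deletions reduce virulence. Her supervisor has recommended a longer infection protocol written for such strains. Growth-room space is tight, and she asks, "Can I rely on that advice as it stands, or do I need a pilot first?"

Yes, she can adopt it without a pilot, provided it is the four-host comparison below. Her strains are just the kind it applies to. In B05.10, picked tomato leaves can conceal most of the virulence lost when reactive oxygen detoxification is impaired, particularly without SOD1. The loss shows more strongly on attached bean, Nicotiana benthamiana and Arabidopsis leaves. The cause is unproven, but the procedure does not depend on it.

Adding just one host would leave gaps. The ap1 mutant, for instance, is attenuated on bean but not Arabidopsis, while only Arabidopsis shows ap1sod1 to be weaker than sod1.

She should proceed as follows.

1. Raise all four hosts for simultaneous inoculation with the parent and both mutants, leaving bean, N. benthamiana and Arabidopsis leaves on the plant.
2. Schedule three runs, each with five plants per host and at least three inoculations per plant and strain.
3. Prepare ungerminated conidia at 100,000/mL. Pregermination makes the parent more tolerant of reactive oxygen and shrinks the measurable effect of the Arabidopsis oxidative burst.
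4. Give bean and tomato 20 µL droplets in Gamborg's B5 with 25 mM glucose.
5. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar.
6. For N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.
7. Score lesions at 60 hours, fit a strain × host interaction and compare the strains within each host.

It is the tomato-only shortcut that would need checking. That means putting the parent, double mutant and sod1 control on attached and detached leaves of same-age tomatoes and on attached bean, with one spore batch and identical droplets. Picked leaves qualify only if they reveal the mutant's defect equally well.

For this project, she should skip the pilot and give the space to all four hosts.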